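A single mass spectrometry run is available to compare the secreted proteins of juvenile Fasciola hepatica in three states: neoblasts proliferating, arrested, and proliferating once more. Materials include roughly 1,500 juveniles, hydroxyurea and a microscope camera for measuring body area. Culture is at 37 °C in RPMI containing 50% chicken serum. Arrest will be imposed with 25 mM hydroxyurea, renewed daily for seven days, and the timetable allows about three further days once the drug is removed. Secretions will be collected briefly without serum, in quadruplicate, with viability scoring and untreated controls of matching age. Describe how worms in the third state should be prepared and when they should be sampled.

Hydroxyurea stops DNA synthesis by inhibiting ribonucleotide reductase, and that inhibition is readily reversed. What happens to the cells in the meantime may not be. Seven days at 25 mM gives stalled replication forks time to collapse, and the drug can generate oxidative damage in warm medium. Daily renewal limits the accumulation of breakdown products, but also keeps the block unbroken. The neoblasts could therefore be depleted or lastingly arrested by the time it is removed.

Viability scoring would not expose this, because a fluke's differentiated tissues can keep it moving without dividing cells. Body area is also indirect. Worms returned to drug-free, rich serum may enlarge through feeding or cell growth, while real proliferation might add little area in three days. The third sample could thus come from living, growing worms whose neoblasts never restarted.

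The other handling is less troubling. Chicken proteins could swamp the spectra, but washing and serum-free collection address that. Serum withdrawal could itself slow proliferation, but it is brief and shared by all groups. Untreated controls of matching age cover the extra days of development.

With one run and no time to repeat the treatment, it is worth having a fallback already in culture. A second cohort could receive only the last three days of hydroxyurea, so both finish together. Arrested and released samples for each exposure, plus controls at both ages, would take 1,200 worms at fifty per replicate, leaving about 300 for a direct measure of DNA synthesis. That means obtaining EdU and its detection reagents.

Prepare both cohorts, wash out the drug thoroughly, and return the worms to RPMI with 50% chicken serum. Collect and freeze secretions at withdrawal and 72 hours later, labelling spare siblings with EdU just before each collection. Submit the seven-day set if labelling is suppressed under the drug and clearly returns afterwards. Otherwise submit the three-day set, provided it meets the same test. If neither does, compare only proliferating and arrested worms, since the third state has not been produced.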